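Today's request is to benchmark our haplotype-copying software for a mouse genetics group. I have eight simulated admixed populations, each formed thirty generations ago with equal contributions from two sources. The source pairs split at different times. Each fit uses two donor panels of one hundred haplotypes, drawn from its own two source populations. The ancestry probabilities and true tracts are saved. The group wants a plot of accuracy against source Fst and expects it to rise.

Is Fst a sensible horizontal axis? It fails as a guide when unsampled sources are represented by stand-in donors of uneven relevance. Two distant sources can then look alike because every panel is about equally related to both. Differences in dates and proportions obscure the trend further.

Here the donors come from the sources themselves. Any extra divergence between the sources appears directly in the panels, and panel size, date and proportion are fixed. The group's expectation is reasonable, and I'll make the plot as requested.

First, I'll estimate Fst for each pair from the source haplotypes. Those are already in hand, so nothing needs reconstructing. I'll use Weir–Cockerham with the sample count at each site, adding up numerators and denominators over sites before taking the ratio. The same marker filters will apply to all eight pairs.

Second, I'll calculate true accuracy as the squared correlation between inferred ancestry and the saved tracts, evaluated at the same positions in every run.

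Third, I'll calculate the accuracy that the software expects of itself. For haploid probabilities X at G positions, that is approximately [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. If the group wants diploid results, I'll use X = X₁ + X₂, add 2ΣX₁X₂ to the denominator, and score the truth as diploid dosage too. This formula assumes a correct model, so any optimism will show up as a gap from the true value.

Fourth, I'll plot both accuracies against Fst, with intervals from resampling individuals. I expect a rise that flattens as accuracy approaches one. If the least divergent pairs do worst, I'll take the ordinary reading, which is that their haplotypes are harder to tell apart.

Finally, I'll state the date, proportions and origin of the donors in the caption, so that readers know the conditions under which the curve applies. I can start on the Fst estimates now.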